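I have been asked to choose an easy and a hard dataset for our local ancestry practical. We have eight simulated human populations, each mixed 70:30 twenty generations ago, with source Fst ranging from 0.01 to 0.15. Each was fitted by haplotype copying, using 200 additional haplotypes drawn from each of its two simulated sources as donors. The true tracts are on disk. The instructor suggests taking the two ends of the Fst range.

I should use the highest Fst for the easy exercise and the lowest for the hard one, as suggested. Source Fst becomes a poor guide when donors are stand-ins that are about equally related to both sources, because the model can only see differences that its donors carry. Our donors come straight from the sources, in equal numbers, and the date and proportions are fixed. Greater divergence should therefore give clearer tracts. I will pick those two datasets and put the squared correlation between inferred and true ancestry in the answer key.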